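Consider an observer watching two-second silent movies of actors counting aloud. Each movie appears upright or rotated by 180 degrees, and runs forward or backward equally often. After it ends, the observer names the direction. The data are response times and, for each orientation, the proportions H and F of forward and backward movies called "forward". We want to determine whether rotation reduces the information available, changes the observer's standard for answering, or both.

Suppose each movie produces normally distributed evidence with unit variance and mean +d′/2 if forward or −d′/2 if backward. The observer says "forward" above a criterion c. Writing z for the inverse cumulative normal gives z(H) = d′/2 − c and z(F) = −d′/2 − c. Hence d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2.

Now suppose that randomly mixing orientations makes uprightness itself count toward "forward", adding b to the evidence on every upright trial. Both z scores rise by b, leaving d′ unchanged but making the measured criterion c − b. Likewise, if switching multiplies inverted response times by k, it adds log k to the orientation difference in log times. Neither term can be separated from a face-processing effect, however many mixed trials we collect.

We must therefore reduce them by design. Hold orientation constant within blocks, change it at a break, and randomize only direction and movie order. Give half the observers each block order to balance practice. Any true sensitivity difference should remain.

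This model is a hypothesis. Test it by randomly assigning observers to equally long mixed or blocked designs and examining the design-by-orientation interaction.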